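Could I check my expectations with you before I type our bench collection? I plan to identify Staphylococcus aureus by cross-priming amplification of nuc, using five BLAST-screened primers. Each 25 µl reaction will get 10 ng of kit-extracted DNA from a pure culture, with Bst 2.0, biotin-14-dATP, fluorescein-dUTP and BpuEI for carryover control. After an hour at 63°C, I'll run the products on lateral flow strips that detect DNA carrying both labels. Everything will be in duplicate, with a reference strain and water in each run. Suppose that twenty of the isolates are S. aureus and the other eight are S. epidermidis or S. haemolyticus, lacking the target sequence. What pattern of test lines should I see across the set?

The strip reports any DNA carrying both labels, so specificity rests on the amplification. Mispriming on S. epidermidis or S. haemolyticus DNA could therefore give a line identical to a true positive, and the water control would not reveal it. The question is how much labelled DNA this could produce.

Ten nanograms represents roughly three million staphylococcal genomes, so occasional mispriming is likely. However, an isolated extension gives little product. Exponential cross-priming needs several primers to bind neighbouring sites in the correct order and orientation, which is unlikely at 63°C with screened primers and no target. Scattered extension should remain far below the roughly microgram yield of a true reaction and is unlikely to give a visible line within an hour. Self-amplifying primer artefacts could yield more, but would generally appear in the water too.

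Carryover is the other plausible source of false lines, since strips require opening amplified tubes. BpuEI helps provided the amplicons carry its recognition site and digestion occurs at about 37°C before amplification. It should then lose activity at 63°C, sparing new product. With strips handled away from reaction setup, carryover is unlikely to alter the pattern.

The expected result is a test line in both duplicates of all twenty S. aureus isolates and the S. aureus reference, and no test line for the eight other isolates or water. That means 40 positive and 16 negative isolate strips, with a control line on every valid strip.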